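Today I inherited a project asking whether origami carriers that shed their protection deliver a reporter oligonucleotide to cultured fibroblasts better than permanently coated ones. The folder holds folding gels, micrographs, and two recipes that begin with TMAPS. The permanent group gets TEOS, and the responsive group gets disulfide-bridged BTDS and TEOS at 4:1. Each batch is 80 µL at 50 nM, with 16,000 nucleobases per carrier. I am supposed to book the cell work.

The cell comparison only means something if the two coatings respond differently. TEOS probably outruns the bulkier BTDS, so even that small share could make both groups permanent. I might then see equal delivery and wrongly decide that degradability is irrelevant.

I will take TEOS out of the responsive recipe and allow for slower growth. Multiplying 50 nM by 80 µL by 16,000 gives 64 nmol of bases. That calls for 384 nmol of TMAPS at sixfold excess, then 8 µmol of undiluted BTDS at 125-fold excess, with four days of rotation.

Support for this is limited and other groups' findings conflict, so I need my own check. Bare, TEOS, and BTDS carriers will each spend three hours with or without fresh 10 mM glutathione. After washing, they get at least three hours in magnesium-free Tris-acetate-EDTA and go on a gel. If unreduced BTDS carriers break, I will increase dose and time. I will book cells once only the bare and reduced BTDS carriers disintegrate.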